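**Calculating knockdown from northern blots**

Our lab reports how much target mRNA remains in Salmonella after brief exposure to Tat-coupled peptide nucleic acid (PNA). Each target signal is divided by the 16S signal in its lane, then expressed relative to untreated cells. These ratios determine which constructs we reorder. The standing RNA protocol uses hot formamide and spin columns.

Ribosomal bands from Tat-PNA-treated cells can shift after hot formamide extraction despite cleanup, making 16S a doubtful reference.

1. Substitute lysozyme lysis (0.5 mg/mL in TE, pH 8.0, 5 minutes, room temperature) and keep the same columns, because the artifact depends on lysis.
2. Test cells given each intact conjugate, including scrambled, because free Tat and other carriers can miss it.
3. Calculate knockdown only after treated and untreated rRNA align on your own denaturing gel, since other strains and doses may behave differently.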